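Can a poor competitor come out on top? In PCR surveys of soil bacteria, a group predicted to copy badly sometimes takes an excessive share of reads, possibly because the others fare worse. Independent quantification exposes the excess. After any selective step, abundance reflects relative recovery as well as starting numbers.

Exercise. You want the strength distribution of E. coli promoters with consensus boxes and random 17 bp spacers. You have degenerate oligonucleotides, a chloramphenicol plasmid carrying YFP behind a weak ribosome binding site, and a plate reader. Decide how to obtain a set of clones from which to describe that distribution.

Solution. Cloning, like PCR, multiplies the members of a pool unequally. Colonies here correspond to reads, and moderate promoters may dominate because stronger rivals fail. Random picking would then give a plausible distribution with its top missing.

The analogy cannot tell you the size of the loss. For this design, be prepared to lose most variants, with survivors enriched for transcription-dampening motifs. Weak translation does not ensure protection.

Build three libraries: the intended one, a less active one with 15 bp spacers, and one without promoter boxes. Replicate the assemblies, matching DNA and competent cells. Estimate survival as library yield divided by control yield. Sequence several dozen clones each, comparing motif frequencies with the promoterless set. If yield and composition match, use ordinary random sampling. Otherwise, describe the distribution as that of survivors, and its maximum as a lower bound.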